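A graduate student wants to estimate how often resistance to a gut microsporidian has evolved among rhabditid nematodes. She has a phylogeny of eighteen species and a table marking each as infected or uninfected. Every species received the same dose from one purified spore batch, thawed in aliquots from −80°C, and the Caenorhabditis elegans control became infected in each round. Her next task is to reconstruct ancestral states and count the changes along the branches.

The count depends on the uninfected entries, because one false negative inside a susceptible clade can create an apparent origin of resistance. Consider how such an entry arises.

In a simple model, a worm swallows D spores, each with probability q of establishing infection. The infected fraction is then p = 1 − exp(−Dq), where q depends on both the host and the condition of the spores. In a permissive host, Dq is large and can fall considerably while p stays near one. In a marginal host, p is roughly Dq, so any decline pushes it toward zero. Storage at −80°C can therefore erase detectable infection while the control still passes.

It follows that she must retest every negative with never-frozen spores before reconstructing anything.

1. Keep the parasite in live cultures, and have larvae ready on purification day.
2. Purify, filter out worms and eggs, count, and plate the spores that day.
3. Divide the preparation equally among species, using at least two strains each. Add a higher dose, a permissive host, and spore-free plates.
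4. Score meronts and spores after about 72 hours at 23°C, and recheck negatives at 120 hours.
5. Run about three rounds, purifying anew for each. Record spore age, storage history, and infected and total counts.
6. Keep the earlier positives. Code hosts infected only by fresh spores as weakly susceptible, and remaining negatives as having no infection detected.

For zero infections among n worms, setting (1 − p)^n = 0.05 gives a 95% upper bound of about 3/n, for that inoculum alone. She can then fit the revised table and see whether recoding uncertain negatives changes her answer.

The model is illustrative, and evidence for the storage effect is slight. She can check it by testing one preparation before and after storage, at equal doses, on her least susceptible confirmed host.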